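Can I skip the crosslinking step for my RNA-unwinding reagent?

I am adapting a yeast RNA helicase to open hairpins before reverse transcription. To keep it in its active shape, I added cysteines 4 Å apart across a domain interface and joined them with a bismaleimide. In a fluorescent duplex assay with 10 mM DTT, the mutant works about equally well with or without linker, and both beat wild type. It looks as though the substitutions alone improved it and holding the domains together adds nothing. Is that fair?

Not yet, because the domains may be held together in both tubes. At that spacing, you should expect a spontaneous disulfide to do the linker's job, and it can apparently persist in 10 mM DTT.

To find out, preincubate untreated mutant, crosslinked mutant and wild type with fresh DTT at 0, 10, 25, 50, 100 and 150 mM. Try 30–60 minutes at pH 8 and room temperature, adjusting as needed. Measure unwinding at those same concentrations, since diluting the DTT could restore the bond.

If only the untreated mutant slows, a disulfide is the likely explanation, because bismaleimide bridges resist DTT. If all three slow together, you are seeing general inhibition. Your unlocked control is the lowest concentration at which untreated activity, divided by crosslinked activity, bottoms out.

Don't stop early, as the decline may begin only beyond about 50 mM. That number is tentative and comes from one other helicase. Confirm the bond by mass spectrometry after acid quenching and denaturing alkylation. You might still skip the linker, but your reagent would then depend on staying oxidized.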